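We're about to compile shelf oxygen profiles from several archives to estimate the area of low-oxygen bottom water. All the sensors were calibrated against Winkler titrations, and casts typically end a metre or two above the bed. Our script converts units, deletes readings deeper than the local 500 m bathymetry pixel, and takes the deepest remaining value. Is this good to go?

Sensor bias is what I'd normally ask about, but the titrations cover it.

What concerns me is that your most valuable readings clear a cutoff by less than the cutoff's likely uncertainty. In that position, good data can fail merely because the reference is a little off.

Wherever a pixel is shallower than the cast's end, your script will trim the profile and call higher water the bottom. If oxygen falls towards the bed, you'll underestimate the affected area.

I can only suspect this for profiles. With aggregated species records, the same deletion can remove about half of those with a depth, predominantly on the shelf, and the remainder may be just 5% benthic. Minor mismatches probably explain it, and experience varies among labs.

So take a random sample of casts and count how many lose their deepest reading. Replace the deletion with two separately reported checks. Exclude casts reported below the 500 m depth contour but located on its shallow side, a test that can reject as little as 0.3% of species records. Then flag, without deleting, readings that exceed the pixel by more than their depth accuracy. Inspect large or constant offsets for metadata errors, and calculate your area both with and without the flagged readings.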